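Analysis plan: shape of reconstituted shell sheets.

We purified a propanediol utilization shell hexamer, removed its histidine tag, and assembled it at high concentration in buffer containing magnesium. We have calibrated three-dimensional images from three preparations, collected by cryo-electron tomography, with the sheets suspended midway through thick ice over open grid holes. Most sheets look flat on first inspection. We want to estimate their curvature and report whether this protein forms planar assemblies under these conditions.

We will measure curvature directly from the existing tomograms. Flatness would be suspect if the untagged protein had been adsorbed onto mica with magnesium, since adhesion can flatten a sheet. That experiment would call for retaining a short cationic tag as a flexible tether. Our sheets assembled in solution and touch no support, so we need no new construct or buffer.

1. We will confirm the voxel size and tilt-series alignment for every tomogram.

2. We will select sheets by fixed criteria, regardless of their apparent shape. Each must be traceable, separate from its neighbors, and clear of the ice surfaces.

3. We will place points along the middle of each sheet's density, omitting regions blurred by the missing wedge, and record the sheet's width and orientation.

4. We will fit a plane to each set of points, then fit a quadratic surface to the heights above that plane. For shallow bending, a profile z = ax² along a principal direction has curvature 2a and radius 1/|2a|. We will report both principal curvatures to distinguish bowls from rolls.

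5. We will establish a detection limit by processing simulated flat sheets with matching sizes, orientations, noise and tilt range. A second analyst will retrace a subset to estimate tracing error.

6. We will summarize each preparation separately, treating preparations as the independent replicates. We will also plot curvature against width, because gentle bending is harder to detect in small sheets.

7. We will describe sheets below the detection limit as planar within that limit and give radii for the rest.

The conclusion will apply to the purified protein in this assembly buffer. It will not establish the protein's shape within a complete shell in a cell.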